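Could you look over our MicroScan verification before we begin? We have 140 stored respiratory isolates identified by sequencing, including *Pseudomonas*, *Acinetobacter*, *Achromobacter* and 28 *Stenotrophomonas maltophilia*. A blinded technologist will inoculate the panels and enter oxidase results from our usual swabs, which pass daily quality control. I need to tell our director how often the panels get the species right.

A quick tally could blame the panels for errors made by the swabs. Some oxidase products read *S. maltophilia* as positive while passing ordinary controls, and that entry alone can shift the biotype to another non-fermenter. This species is a fifth of your collection, so misnaming a quarter of it would cost five percentage points.

First buy a second manufacturer's product. Run both on *P. aeruginosa*, *E. coli* and ten or more confirmed *S. maltophilia* from outside your set, using the same overnight blood agar cultures and each product's stated reading time. Support for this precaution is limited, so note how often yours disagree.

Favor the product that reads *S. maltophilia* negative while detecting the positive control, and agree now that it settles disagreements. If you must keep swabs that give unexpected positives, confirm every positive with the other product, which keeps your technologist blinded. Positives on both stand.

Before repeating any misidentified non-fermenter's panel, recheck oxidase with the second product and recalculate from the original wells. A correct name at 85% probability or higher implicates oxidase. Give your director both accuracies, with products and lots.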